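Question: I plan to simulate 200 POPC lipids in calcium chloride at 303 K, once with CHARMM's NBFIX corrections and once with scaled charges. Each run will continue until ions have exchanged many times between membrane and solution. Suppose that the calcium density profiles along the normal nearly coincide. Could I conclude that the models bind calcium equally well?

Best answer: Convergence is the usual objection, but your requirement for repeated exchange addresses that. My concern is that you would be inferring attachment from location. A measurement that pools a structure with its surroundings credits the structure with whatever lies nearby. Antibody hunters meet this when selecting on cultured cells: clones stuck to the matrix around the cells are recovered too, and pass as cell binders.

Your headgroups are interspersed with water, so a hydrated ion and a lipid-bound ion can fall in the same slice. On phosphatidylcholine, NBFIX suppresses direct contact while letting ions linger at that depth. You would declare a tie when NBFIX binds far fewer.

Matching profiles therefore can't establish matching binding. In each frame, count the calcium ions within 0.325 nm of any phosphate or ester carbonyl oxygen, taking each ion once. Average, divide by your 200 lipids, and plot against each run's bulk concentration, measured far from the membrane. If you later add phosphatidylserine, include its carboxylate oxygens, and don't assume that NBFIX will still bind less.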